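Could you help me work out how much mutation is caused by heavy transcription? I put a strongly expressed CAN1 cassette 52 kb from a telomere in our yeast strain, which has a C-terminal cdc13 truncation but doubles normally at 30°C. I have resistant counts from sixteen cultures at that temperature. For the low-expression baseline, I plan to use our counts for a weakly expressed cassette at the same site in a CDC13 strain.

Most people would divide the two rates and credit transcription. However, your allele alone could contribute about fourfold there. Despite normal growth, a minority of cells can carry hypermutable single-stranded DNA over 70 kb inward.

Measure both cassettes in both backgrounds, at 52 kb and well beyond 90 kb, where that contribution should disappear. These distances come from one allele and arm, so yours need checking. Grow at least twelve cultures each at 30°C and select at 23°C. Take the transcription effect from the CDC13 pair, and use the others to assess what uncapping adds.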